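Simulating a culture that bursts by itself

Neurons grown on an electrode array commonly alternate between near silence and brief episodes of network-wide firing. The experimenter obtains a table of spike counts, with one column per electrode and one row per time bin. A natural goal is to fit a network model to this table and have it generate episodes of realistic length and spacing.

Such a model needs a way out of each burst, and count noise appears to provide one. Negative-binomial counts, with mean λ and variance λ + λ²/r, are nearly Poisson during quiet periods but often zero during intense firing. Once rates saturate, high counts add little, whereas successive zeros can shut activity down. Substituting Poisson draws therefore tends to leave bursts plentiful but extended. Refitting under Poisson changes the couplings too, and tends to make bursts scarce.

Fit λ = λmax/(1 + exp(−H))^γ by negative-binomial likelihood, where H is bias plus filtered spikes minus adaptation. Estimate λmax and γ, but set r to five times the median electrode's mean count. Replace self-history with about five adaptation terms, c ← c(1 − dt/τ) + S·dt/τ for count S, sharing timescales and gains across electrodes. Always simulate with Poisson(gλ), drawing g from Gamma(shape r, scale 1/r) anew per electrode and bin.

Support for this account is narrow, so compare free-running durations, sizes, intervals and activation order under both samplers with your recording.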